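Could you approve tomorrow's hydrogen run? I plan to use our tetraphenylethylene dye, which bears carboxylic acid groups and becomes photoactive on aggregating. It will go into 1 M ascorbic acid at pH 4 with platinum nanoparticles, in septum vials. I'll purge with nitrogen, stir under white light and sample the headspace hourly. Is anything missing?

You are asking a huge excess of one ingredient to coexist with a delicate assembly, and at such ratios even weak interactions can decide whether particles form.

With positively charged dyes, that can ruin the run. Molar ascorbate can dissolve them, probably by displacing the anion that holds them together, and hydrogen production disappears. They need a charge-diffuse anion such as iodide, added deliberately.

That failure depends on cationic headgroups, however, and yours are carboxylic acids. Acid is their trigger for assembly, because protonation removes the charge that keeps the molecules apart. This kind of tetraphenylethylene forms active aggregates in acidic media, including ascorbic acid, so your donor solution already does the job. Mix, purge and illuminate as planned. There is no need for an aggregating salt.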